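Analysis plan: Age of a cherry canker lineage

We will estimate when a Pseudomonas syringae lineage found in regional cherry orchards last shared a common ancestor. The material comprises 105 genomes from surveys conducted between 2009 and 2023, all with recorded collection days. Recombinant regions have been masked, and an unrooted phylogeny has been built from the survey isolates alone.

The root will be estimated jointly with the node dates, using `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` on branch lengths in substitutions. Root-to-tip regression will serve only to explore temporal signal. Rooting by regression, as TreeTime and `rtt` do, disregards shared ancestry and can misplace the root, so that roughly a fifth to two fifths of fits may fail diagnostics despite a valid clock. Joint fits should seldom fail. Because these expectations rest on limited simulations, we will run predictive and residual checks on our own dated tree.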